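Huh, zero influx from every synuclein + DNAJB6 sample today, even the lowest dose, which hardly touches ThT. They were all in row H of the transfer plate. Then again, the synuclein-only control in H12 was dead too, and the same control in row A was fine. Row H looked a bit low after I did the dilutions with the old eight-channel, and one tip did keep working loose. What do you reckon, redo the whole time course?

No, I'd just redo row H. The dead control in H12 points to a dilution error, and the low volumes fit: with an eight-channel working across columns, one loose tip affects a whole row. Those wells probably got little or no synuclein, so they tell you nothing about DNAJB6 yet.

1. Check the remaining volumes in row H against row A, and look at the ThT traces to confirm that the source reactions behaved.
2. Remake the dilutions from retained aliquots with a good single-channel. Start with the H12 control and the lowest DNAJB6 dose, alongside the row A control.
3. If the H12 control recovers, run the rest. If it stays dead, add ionomycin. A normal response points to the source aliquot, while no response points to the vesicles or calcium buffer.

Only repeat the time course if you have no usable material, bearing in mind that oligomers can change with standing or freezing. If the control recovers but low-dose DNAJB6 still gives zero, with a normal ionomycin response, that could be real, since ThT says little about oligomers.

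Have the eight-channel's seal checked before using it again, and spread conditions across rows next time, keeping a control in each.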